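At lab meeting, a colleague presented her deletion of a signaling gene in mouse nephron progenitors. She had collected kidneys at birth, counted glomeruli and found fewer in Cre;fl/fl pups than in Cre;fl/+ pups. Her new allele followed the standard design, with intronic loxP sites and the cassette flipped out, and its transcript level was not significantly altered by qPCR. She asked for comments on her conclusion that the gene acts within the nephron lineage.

Her conclusion needs kidneys from fl/fl pups that never inherited Cre. The insertions alone can nearly silence a gene throughout the body, which would give exactly these counts. A tidy design offers no guarantee, because introns can be functional and an amplifiable transcript may yield no protein.

She should mate Cre-free heterozygotes and check that about one pup in four is homozygous, turning to embryos if there is a shortage. She should then count glomeruli at birth in wild-type, Cre;fl/+, Cre-free fl/fl and Cre;fl/fl animals. Earlier, while progenitors persist, she should pair in situ hybridization with immunostaining on consecutive sections, using an antibody that distinguishes related proteins. Other organs deserve inspection for established null defects.

Should the Cre-free homozygotes have normal protein and kidneys, her claim holds for whatever cells a reporter shows were recombined. An intermediate count means reporting a weakened allele and assigning only the further reduction to deletion. A matching count shows that kidneys need the gene but leaves open where it acts. She would then report a constitutive hypomorph and pursue lineage-specific rescue or another allele.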